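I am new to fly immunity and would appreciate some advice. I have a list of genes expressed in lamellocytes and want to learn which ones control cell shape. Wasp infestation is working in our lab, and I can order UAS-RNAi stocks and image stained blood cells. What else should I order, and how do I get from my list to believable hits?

Build the experiment around Tep4-Gal4 (Bloomington 76750). You will see it described as a progenitor line, yet it also drives well in lamellocytes and clears target protein from them while leaving plasmatocytes supplied. The more obvious atilla-Gal4 is weaker and begins later, so it risks missed hits.

Order two or more hairpins for each gene, a luciferase hairpin for the baseline, and one against frl, Rac2 or Cdc42. Run the controls first and proceed once the positive control gives star-shaped lamellocytes. WAVE and Arp2/3 are tempting standards, but lamellocytes look normal without them.

For each cross, bleed infested third-instar larvae onto glass coated with 0.5 mg/ml concanavalin A. Fix after an hour and add phalloidin and anti-Atilla. Compare area, ruffle counts and circularity, defined as 4π × area / perimeter², with the baseline.

Believe a hit when independent hairpins agree and Atilla staining is unchanged. Be more cautious about negatives, because protein loss has been demonstrated only for Frl and WAVE. Immunostain your own targets where possible, using neighboring plasmatocytes as the reference.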